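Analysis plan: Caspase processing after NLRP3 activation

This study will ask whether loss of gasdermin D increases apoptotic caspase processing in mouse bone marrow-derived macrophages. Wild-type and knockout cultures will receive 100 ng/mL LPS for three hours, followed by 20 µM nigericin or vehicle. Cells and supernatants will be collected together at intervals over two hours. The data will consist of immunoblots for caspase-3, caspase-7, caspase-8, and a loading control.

We will compare cleaved caspase-3 and caspase-8 between genotypes at matched times after nigericin. Unsaturated bands will be background-corrected, divided by the loading control, and compared within each blot, with each mouse as one replicate. Stronger cleavage of both in stimulated knockouts, relative to wild-type and vehicle samples, will support increased apoptotic signaling. Caspase-7 will be descriptive only, because pyroptotic cells also cleave it.

Nigericin becomes a concern when gasdermin D-deficient cells are classified by appearance. It can make them look swollen and necrotic despite active apoptotic caspases, probably through osmotic stress. Such imaging is better done with 5 mM ATP, scoring whether a caspase-3/7 reporter turns on before membrane permeabilization, since positivity alone also accompanies pyroptosis. Reports of this distortion are inconsistent across laboratories, so anyone planning imaging should test both triggers locally.

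All outcomes here are biochemical, and none depends on cell shape. Nigericin is therefore suitable, and the study will proceed with it as designed.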